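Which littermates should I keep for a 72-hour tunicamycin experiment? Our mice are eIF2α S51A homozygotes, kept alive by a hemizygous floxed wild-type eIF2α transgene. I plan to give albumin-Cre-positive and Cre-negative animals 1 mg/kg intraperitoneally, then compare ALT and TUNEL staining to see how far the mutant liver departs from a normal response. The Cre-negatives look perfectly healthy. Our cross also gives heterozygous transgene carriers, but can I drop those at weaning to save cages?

Your Cre-negative mice have no endogenous wild-type allele, and they still make S51A protein. At this dose they suffer extensive hepatocyte death and die within three days, whereas most heterozygous carriers survive. You could lose your controls, or underestimate the phenotype by comparing two injured groups.

Looking healthy at rest doesn't establish function under stress. The transgene raises total liver eIF2α mRNA many times over but protein by less than half. Too little wild-type protein probably explains the deaths, though uneven expression could instead leave some cells unrescued.

Analyze the Cre-negative homozygotes separately, as possible partial loss-of-function mutants. They are the right comparator for what deleting the transgene in hepatocytes changes, but you also want a normal baseline.

To get tissue from all groups together, first try collecting at 24 hours or sooner. If you need 72 hours, pilot a lower dose, following weight, clinical signs and ALT throughout, with humane endpoints. Either way, keep the Cre-negative heterozygous carriers and make them your stress controls.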